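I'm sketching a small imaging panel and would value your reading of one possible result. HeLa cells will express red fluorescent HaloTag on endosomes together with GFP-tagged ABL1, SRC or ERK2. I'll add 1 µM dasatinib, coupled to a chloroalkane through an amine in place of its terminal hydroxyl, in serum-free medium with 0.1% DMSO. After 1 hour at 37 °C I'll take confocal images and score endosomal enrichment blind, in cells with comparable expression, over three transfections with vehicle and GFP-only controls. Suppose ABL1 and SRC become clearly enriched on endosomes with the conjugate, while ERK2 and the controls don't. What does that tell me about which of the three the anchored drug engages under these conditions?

My first thought is whether the linker could spoil the drug, by weakening binding or keeping it out of cells. Dasatinib's hydroxyethyl end points out of the kinase pocket towards solvent, so it is a sensible attachment site. The parent binds ABL1 and SRC at around nanomolar concentrations or below, leaving considerable room for lost affinity, and HaloTag captures the conjugate covalently over the hour. More decisively, an inactive or excluded conjugate would give no recruitment. If two kinases move, enough has entered, anchored and remained able to bind.

Next I ask whether they could reach endosomes for another reason. SRC normally spends some time on endosomal membranes, and inhibition can alter kinase conformation and localisation. But the vehicle images account for the resting distribution, and an indirect effect would have to send two different kinases clearly to the very compartment holding their ligand. Direct binding is much the simpler explanation. Competition with excess free dasatinib would confirm it if I wanted extra support. The negative GFP-only and ERK2 cells also argue against general stickiness or red signal leaking into the green channel.

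Finally, could ERK2 be a false negative? A weak interaction might not rise above the diffuse background, and some ERK2 is nuclear. However, it shuttles and has a substantial cytoplasmic pool available to the anchor, and it isn't a recognised high-affinity dasatinib target. Its failure to move is what I would expect.

I would read the result as showing that anchored dasatinib engages ABL1 and SRC in living HeLa cells, with no detectable engagement of ERK2 at 1 µM after one hour. I wouldn't rank affinities from the brightness of the spots or exclude very weak ERK2 binding, but the selectivity reading stands.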